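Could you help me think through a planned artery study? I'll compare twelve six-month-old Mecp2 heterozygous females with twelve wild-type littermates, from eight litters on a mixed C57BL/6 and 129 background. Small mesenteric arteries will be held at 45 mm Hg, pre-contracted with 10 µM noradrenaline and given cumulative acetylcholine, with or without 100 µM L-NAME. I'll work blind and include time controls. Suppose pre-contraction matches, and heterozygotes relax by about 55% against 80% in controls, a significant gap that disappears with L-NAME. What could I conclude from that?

Acetylcholine relaxes these arteries through nitric oxide, endothelium-dependent hyperpolarization and prostanoids. L-NAME removes the first, so a gap that disappears with it points to the nitric oxide component. Matched pre-contraction and time controls address unequal starting tone and fading constriction.

One concern is a floor effect: if L-NAME abolished relaxation in both groups, convergence would say little about the other pathways. Small mesenteric arteries usually retain appreciable hyperpolarization-mediated relaxation, however, and the residual curves will show this directly. The gap should actually shrink towards zero, with a larger L-NAME effect in controls, rather than merely lose significance.

The mixed background could also influence vascular responses, but unlinked alleles segregate independently of Mecp2 across the eight litters. Producing a 25-point gap would require a strong linked modifier, which is much less likely than an effect of the mutation.

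The supported conclusion is that heterozygous females have impaired acetylcholine-induced relaxation because its nitric oxide-dependent component is reduced, with L-NAME-resistant relaxation broadly preserved. The result does not distinguish reduced synthesis, increased scavenging and weaker smooth muscle responsiveness. A nitroprusside curve is the useful next step, since a normal response would point to reduced endothelial nitric oxide availability.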